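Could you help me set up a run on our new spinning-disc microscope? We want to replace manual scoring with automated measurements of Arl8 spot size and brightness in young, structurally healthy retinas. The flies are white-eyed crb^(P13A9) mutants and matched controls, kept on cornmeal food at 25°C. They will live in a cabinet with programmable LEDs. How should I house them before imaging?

Most people would first turn the LEDs down to spare the unpigmented eyes. That may hide the mutant's larger, brighter clusters, whichever microscope you use. Anecdotally, even normal Arl8 alignment in controls needs bright days. Continuous bright light fails because controls also form clusters, and continuous darkness erases the difference too.

Program 12 hours at 2,100–2,500 lux, measured at the vials, followed by 12 hours fully dark. After five or ten days, dissect about six hours into the light period. Verify that rhabdomeres are intact, then normalize your measurements to controls housed alongside.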